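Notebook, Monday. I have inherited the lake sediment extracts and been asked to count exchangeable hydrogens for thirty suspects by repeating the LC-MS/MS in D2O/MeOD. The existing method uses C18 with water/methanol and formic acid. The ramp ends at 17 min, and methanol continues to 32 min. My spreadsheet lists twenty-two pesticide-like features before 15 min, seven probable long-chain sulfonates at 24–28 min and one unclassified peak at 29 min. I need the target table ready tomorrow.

What catches my eye is that the sulfonates elute well after the ramp has finished. They have polar heads and long apolar tails, and surfactants like that can come off the hold up to about 10 min earlier in deuterated eluents. If I reuse their listed times, I may trigger MS/MS on empty baseline.

I will therefore acquire and match all eight late features from 15 min to beyond their usual positions. I expect any movers to crowd into sharper peaks at roughly 17–20 min. The unclassified one gets the wide window too, since I cannot tell whether it will move. For the pesticide-like features, ±0.4 min is a sensible start.

I won't try predicting the direction from pKa effects, which can mislead. The mechanism is unknown and the evidence covers one column type, so I will run early standards and late surfactants in both eluents before trimming windows. Pairs must agree in exact mass, fragments and homologue pattern. If one goes missing, I will check earlier full scans before prolonging the hold.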